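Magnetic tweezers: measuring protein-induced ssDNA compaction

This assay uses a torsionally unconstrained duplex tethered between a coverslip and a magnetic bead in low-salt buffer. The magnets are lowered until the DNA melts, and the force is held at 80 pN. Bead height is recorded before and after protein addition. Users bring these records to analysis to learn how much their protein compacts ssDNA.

1. Calculate x(80) − x(40) from your bare ssDNA extension curve, expecting about 0.05 nm/nt. The bead can drop this far without compaction if protein couples the slack, attached complement to the loaded strand, halving its tension.
2. Compare your drop. A match suggests coupling without proving it, and less could mean partial coupling.
3. Repeat with the complement digested, matching force, buffer and occupancy, because a lone strand cannot share its load.
4. Report compaction only from that substrate, at several forces, because tension suppresses it.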